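A plant geneticist who sees unbroken chromosomes naturally assumes that their DNA has been repaired. In some Arabidopsis mutants, however, chromosomes look sound through the first division of meiosis and fall apart in the second. Broken pieces are probably held in place by their sister copies until those separate.

Microbiologists editing essential genes meet a similar surprise. Bacteria with damaging edits still turn up in early sequencing, then dwindle over further generations, probably because spare enzyme capacity postpones the harm. In both fields, something can be present and look right without being able to finish its job.

Now take a question from neuroscience.

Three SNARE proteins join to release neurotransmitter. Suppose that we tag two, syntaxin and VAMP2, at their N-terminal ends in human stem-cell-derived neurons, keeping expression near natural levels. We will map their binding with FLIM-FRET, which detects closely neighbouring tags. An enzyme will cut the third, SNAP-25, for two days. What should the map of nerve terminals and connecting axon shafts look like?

It is tempting to predict a blank, but the measurement asks less of these proteins than release does. Like a chromosome's outline or a sequencing read, closeness can persist when function is gone. Anyone equating the two would see bright terminals and conclude that they were still ready to fire.

Where the signal survives cannot be deduced from analogy. In standard cortical cultures, the complexes left over from past release nearly vanish, and the shafts go blank. Terminals remain hotspots, with about 12–16% binding between the uncut proteins, probably because the release site brings them together as pairs.

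Stem-cell-derived neurons may do the same, but that needs checking. In untreated cells with matching tag levels, subtract the shaft's bound fraction from that of the adjacent terminal. Treated terminals should land near that difference, or several points higher. Confirm by antibody staining that intact SNAP-25 is gone, and record release directly before calling any remaining hotspot functional.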